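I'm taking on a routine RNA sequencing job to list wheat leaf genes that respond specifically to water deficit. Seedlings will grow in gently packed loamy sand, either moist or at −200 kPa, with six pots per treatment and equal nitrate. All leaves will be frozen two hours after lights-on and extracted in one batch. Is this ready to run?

Daily rhythms in expression would be most people's concern, but the fixed harvest hour covers that.

What bothers me is the word "specifically", attached to a treatment that alters the physical surroundings as well as the supply of a resource. A two-group comparison collects the consequences of everything that differs between the groups, and statistics can't assign them to their sources afterwards.

My drier seedlings will also be pushing through stronger soil. That restricts leaf growth, probably through signals from the roots, so I suspect it changes leaf transcripts too. I could end up annotating mechanically induced genes as water-deficit genes.

Gentle packing won't protect me. Loose loamy sand can climb from about 0.3 MPa resistance to 1 MPa at our target, past the 0.75 MPa that stunts leaves and tillering in fully watered wheat. Just as a cultivar screen in these pots may mostly rank sensitivity to impedance, my list might mostly describe it.

So it isn't ready. I'll take penetrometer readings in spare wet and dry pots, and measure root diameters at harvest, where thickening would point to impedance. I'll also sequence plants from sand columns standing in nutrient solution, with either 17 kg on a 14 cm disc or a foam dummy on top. Each stress gets compared with its own control, and any gene that shifts the same way under both loading and drying stays off the water-specific list.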